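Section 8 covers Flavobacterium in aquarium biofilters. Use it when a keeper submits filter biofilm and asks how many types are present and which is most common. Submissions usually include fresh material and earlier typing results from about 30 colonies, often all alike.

1. Do not infer dominance from matching colonies, because abundant types may grow without being pickable.
2. Mix the biofilm, freeze half and plate half, so that both portions start alike.
3. Harvest the whole plate, including spreading growth, to capture what picking skips.
4. Deeply sequence the typing marker from frozen biofilm DNA and harvest DNA. The first estimates abundance, subject to PCR bias, and the second shows culturability.
5. Compare both with the picks, because this precaution comes from limited Campylobacter evidence and needs checking here.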